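A selective agar is meant to let an analyst count Pseudomonas aeruginosa in water by the colour of its colonies. The recommended colour is blue-green, yet on filters from wastewater most true colonies are tinged with brown. An analyst who obeys the rule passes them over before any confirmatory test.

Geneticists meet a similar difficulty with HotNet2, which picks connected genes from a shortlist. In small studies many causal genes fall short of significance, and a strict shortlist removes them beyond recovery. In both cases, admission depends on something that many real examples lack.

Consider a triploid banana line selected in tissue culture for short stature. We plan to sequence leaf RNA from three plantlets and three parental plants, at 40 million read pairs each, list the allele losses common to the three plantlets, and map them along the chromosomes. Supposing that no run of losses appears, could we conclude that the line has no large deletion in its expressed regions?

Here too there is an entry requirement, namely unanimity. Such a requirement removes whatever is real but unevenly present, and leaves survivors that look reassuringly uniform.

A deletion missing from one plantlet corresponds to the brown colony or the unlisted gene: it is gone before anyone examines the map. An empty map would therefore not show that the line is intact.

Plantlets from tissue culture can carry different deletions or be mixtures of cell lineages, so requiring agreement can erase even the line's predominant deletion. Reserve that requirement for point markers. For large events, select sites heterozygous in every parental sample, with depth above 10 and more than five reads per allele. Compare each plantlet separately with this baseline, looking for complete or partial losses across neighbouring genes. Then sequence a couple of sites per region in genomic DNA from dozens of plantlets, taking several organs from each and including parental controls.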